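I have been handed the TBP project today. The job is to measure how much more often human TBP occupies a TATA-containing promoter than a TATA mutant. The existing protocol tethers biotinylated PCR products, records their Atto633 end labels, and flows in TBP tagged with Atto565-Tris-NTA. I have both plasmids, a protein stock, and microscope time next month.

Above all, I must cut off Atto633 between mapping and adding TBP. It reportedly attracts this protein label, creating false hits precisely on DNA, where off-target subtraction misses them. Bleached dye would still be attached.

I will put a unique restriction site about six bases into the labeled primer, map gently with fiducial beads, digest, wash, correct drift, and score only positions that went dark. Evidence for the sticking is slim, so I will compare cut and uncut mutant using labeled TBP and free label. TBP may still bind both promoters similarly.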